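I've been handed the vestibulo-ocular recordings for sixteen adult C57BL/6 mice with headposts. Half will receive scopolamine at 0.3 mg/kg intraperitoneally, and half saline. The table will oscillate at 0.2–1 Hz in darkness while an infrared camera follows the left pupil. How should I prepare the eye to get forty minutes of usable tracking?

I'd normally shrink the pupil with a drug, but these animals will already have another drug on board. When a preparation step works through a receptor that the treatment blocks, it weakens in precisely the treated group. Pushing harder only continues the competition. If the tissue is pulled in two directions, easing the opposite pull is a better bet.

My usual pilocarpine contracts the iris sphincter through muscarinic receptors, which scopolamine will be occupying. The adrenergic dilator will keep pulling. I'd get tidy saline traces and oversized, poorly tracked pupils in the mice I care about.

So pilocarpine needs a partner: brimonidine 0.2%/timolol 0.5% drops, in which the brimonidine cuts noradrenaline release to the dilator. The advantage is known from reported experience only, and the schedule needs piloting under scopolamine in darkness. I'll start with 1–2 μL of the mixture at injection and a similar volume of 1–2% pilocarpine five minutes later, wicking after each, then wait fifteen minutes to record. Saline mice and all baselines get both drops too, so that the drops' effects can't pass for scopolamine's.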